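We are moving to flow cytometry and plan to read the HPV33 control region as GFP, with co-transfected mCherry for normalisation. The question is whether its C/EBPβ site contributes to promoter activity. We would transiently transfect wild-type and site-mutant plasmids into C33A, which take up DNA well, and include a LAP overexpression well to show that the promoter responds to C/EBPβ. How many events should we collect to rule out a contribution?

No event count will rule it out in C33A alone. In transient reporter assays, mutating this site has little or no effect in C33A, although it lowers activity about fourfold in HeLa. A cytometer is unlikely to change that. Your LAP well offers no protection, since overexpressed LAP stimulates this promoter even in C33A.

Transfect both plasmids into HeLa and C33A in parallel, adding primary keratinocytes if you can get them. The outcome is not uniform across labs, so establish it in your stocks with about three independent transfections. Gate on mCherry-positive cells, take the median GFP-to-mCherry ratio, and divide mutant by wild type within each cell type. Treat each transfection as one replicate, however many events it yields.

C33A might be short of the remodellers BRM and BRG1, or of the activator itself, but you would choose your host the same way in either case. If your C33A cells show a drop, keep them and plan around its size. If only HeLa does, measure the site there and describe its function as dependent on cell type.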